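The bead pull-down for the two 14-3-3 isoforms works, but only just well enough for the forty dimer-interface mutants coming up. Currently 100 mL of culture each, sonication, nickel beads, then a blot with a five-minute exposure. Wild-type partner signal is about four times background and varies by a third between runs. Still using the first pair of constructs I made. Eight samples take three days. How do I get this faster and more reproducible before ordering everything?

I'd spend two weeks moving this to a plate assay before ordering the mutants. With signal only four times background and a third of scatter, you'll see dead mutants but miss most partial ones, and forty in triplicate would take about nine weeks.

My first choice would be split luciferase, such as NanoBiT, in crude E. coli lysates. It removes the beads, washes and blot, which probably cause most of your variation.

- Revisit the constructs first, since tag position alone can weaken the signal from a good interaction. Try each luciferase fragment on each isoform at either end, with a flexible linker of 10 to 15 residues, and keep the pair of the eight that best separates wild type from a known monomeric mutant.
- Grow 1 mL autoinduction cultures in deep-well plates, shifting to about 20 °C overnight, and lyse with lysozyme, nuclease and a freeze-thaw.
- Co-express the partners if you can, because 14-3-3 homodimers must exchange subunits before heterodimers form. If you mix lysates, run a time course and incubate to the plateau.
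- Read a few dilutions in white plates, starting around 1:100 and 1:1,000 in buffer with 0.1% BSA, and use the linear range.
- Normalise to soluble protein, so poor expression doesn't look like lost binding. If the mutant carries the large fragment, adding excess HiBiT peptide to a duplicate well measures it directly.

Before ordering, run wild type, the monomeric mutant and an unrelated partner on three separate days. Aim for at least a tenfold window and variation below 15%, then have the mutants synthesised in the winning vector. Remember that a mutation which mainly weakens the homodimer can increase heterodimer signal.

If you have no luminometer, use 2 to 5 mL cultures, magnetic nickel beads, 20 to 30 mM imidazole in the washes, and a fluorescent blot quantified as prey over bait. Your first constructs may not be the best here either, so co-express the four combinations of N- and C-terminal tags before ordering. Include a homodimerising isoform as both bait and prey to show what efficient pairing looks like, and keep the arrangement with intact, abundant bait and the strongest partner signal. That version is also good for confirming your most interesting hits.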